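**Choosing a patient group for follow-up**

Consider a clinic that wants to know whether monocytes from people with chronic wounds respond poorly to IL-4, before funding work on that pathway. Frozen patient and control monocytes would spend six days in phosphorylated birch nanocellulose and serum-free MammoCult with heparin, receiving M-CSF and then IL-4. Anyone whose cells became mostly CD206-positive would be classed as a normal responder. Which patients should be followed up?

A hurried classification could pass poor responders as normal. Phosphorylated nanocellulose makes most human monocytes CD206-positive even without added cytokines, to about the level that M-CSF plus IL-4 achieves on plastic. A positive gel culture therefore cannot show that IL-4 worked.

For each donor, run cytokine-free gel beside untreated and cytokine-treated plastic to reveal what the preparation does alone. Add plastic wells with M-CSF only, which isolate the contribution of IL-4. Select patients by how little IL-4 raises their CD206 on plastic relative to healthy donors, and reserve the gel for making cytokine-free M2-like cells.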